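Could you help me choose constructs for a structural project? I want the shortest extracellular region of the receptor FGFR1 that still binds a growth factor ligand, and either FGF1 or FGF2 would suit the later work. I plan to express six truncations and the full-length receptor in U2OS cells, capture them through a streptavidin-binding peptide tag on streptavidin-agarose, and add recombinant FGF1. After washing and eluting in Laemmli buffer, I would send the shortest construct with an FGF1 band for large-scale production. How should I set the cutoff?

Set it against beads carrying no receptor. Recombinant FGF1 binds strongly to streptavidin-agarose itself, and Laemmli buffer releases that material too. Your rule could select the shortest construct even if it has lost its binding site.

1. Incubate each ligand separately with empty resin at your intended dose and washes. Blot beside known input fractions and full-length receptor pull-downs.
2. Choose a ligand that gives far less signal on empty resin than with receptor. If only FGF1 sticks, take FGF2, which works for tagged FGFR1 from U2OS lysate. If both stick, try different blocking, washes or supports and retest.
3. Screen the truncations, including empty resin and beads exposed to lysate lacking tagged receptor.
4. Subtract the empty-resin signal and divide by captured receptor, detected through a region that all the constructs share.
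5. Retest the finalists with less ligand, because saturation can conceal weakened binding.

An FGF2 result establishes FGF2 binding only. Produce the shortest construct that stays well above both controls and tracks the full-length receptor, and pair it with the ligand you tested.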